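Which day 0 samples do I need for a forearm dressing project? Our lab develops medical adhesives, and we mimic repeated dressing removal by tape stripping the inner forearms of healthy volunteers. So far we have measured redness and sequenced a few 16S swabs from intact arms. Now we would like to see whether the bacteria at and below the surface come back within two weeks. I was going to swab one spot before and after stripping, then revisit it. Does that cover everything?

Best answer: Choose the depth of your reference separately from the depth of your injury. Bacteria sit mostly in the outer stratum corneum, so a fresh wound may have almost none. Sequencing it can give you a contaminant profile that makes healing skin seem far from recovered.

On upper buttock, about 15 strips leave bacterial DNA undetectable, so you would wound at 15 and take the deep baseline at about 10. Support for those numbers is limited and results vary among labs, so recalibrate for forearms.

1. Run a pilot with your own tape and pressure, measuring 16S copies by qPCR at 0, 5, 10 and 15 strips. Your deep reference is the deepest level consistently above blanks.
2. Outline three baseline patches of roughly 2 cm² on one arm. Keep one intact, strip one to the reference depth, and strip one halfway.
3. Sample each right away, once only, using a moistened swab and about 50 firm strokes. Reusing a spot risks removing bacteria or smearing layers together.
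4. Make four wounds on the other arm, with no prior swabbing. Use 15 strips unless your pilot calls for a different count.
5. Swab an unused wound on each of days 1, 3, 7 and 14. Add intact patches if you want to estimate ordinary fluctuation.
6. Carry air-exposed swabs through processing and verify that every baseline exceeds them, as yields will be low. Test any pre-amplification for shifts in composition.
7. Compute weighted UniFrac from each follow-up to the same person's surface and deep baselines, and show both trajectories. Pooling people would swamp the depth differences.

Do keep both references. On buttock skin, the community tends to resemble the surface at first and the deeper layers by day 14, so the surface comparison alone can undersell recovery. You may need longer than two weeks to see the surface pattern return.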